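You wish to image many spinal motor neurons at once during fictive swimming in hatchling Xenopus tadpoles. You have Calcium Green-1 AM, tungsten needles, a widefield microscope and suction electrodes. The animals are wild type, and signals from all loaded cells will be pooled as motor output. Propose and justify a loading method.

Model answer: Cell identity here rests wholly on where an unselective dye is put. Applying such a dye to a population's outlying processes can single it out, provided that they stay connected and the other cells stay covered.

Opening the cord with the needles could sever motor axons and load rhythmically active interneurons, whose signals would be miscounted as motor output. Muscle offers a more promising entrance.

In larval zebrafish, skin removal alone allows dye on intact muscle to label most local motor neurons and few sensory cells, probably through motor axons. Proxy-dye estimates are about 84% coverage and 5% off-target cells. Tadpoles may differ, so run a pilot. Under anesthesia, skin both flanks, preserve the muscle, apply 50 µg/mL dye in frog saline for a full hour in darkness, and wash. Compare the loaded cells with an independent motor neuron marker of another color, counting both missed and wrongly labeled cells before pooling any signals.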